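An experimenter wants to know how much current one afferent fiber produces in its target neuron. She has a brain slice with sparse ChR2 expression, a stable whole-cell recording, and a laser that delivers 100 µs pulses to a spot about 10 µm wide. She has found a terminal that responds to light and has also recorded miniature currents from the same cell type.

Most people would first lower the power until half the trials fail, then average the successes.

Question 1. Why might that mislead her?

The rule assumes that every success reflects a full presynaptic spike. Weak light probably depolarizes a terminal slowly and admits less calcium. Successes can then be delayed, scattered in time and no larger than her miniatures, roughly 40% of the unitary current.

Question 2. What should she measure instead?

She should record 80–100 trials at each of several increasing energies, looking at least 10 ms beyond each pulse. The unitary amplitude is the mean success at the lowest energy where amplitude and failure rate have both flattened and timing is precise. This curve also tests whether her synapse shows the effect, which matters because the evidence is limited and inconsistent.

Question 3. Would larger successes mean that she had recruited another fiber?

Growth just above threshold need not mean that, although a second step after the plateau is suspicious. Isolation comes from the small spot, so at working energy the response should disappear within about one spot diameter of the terminal.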